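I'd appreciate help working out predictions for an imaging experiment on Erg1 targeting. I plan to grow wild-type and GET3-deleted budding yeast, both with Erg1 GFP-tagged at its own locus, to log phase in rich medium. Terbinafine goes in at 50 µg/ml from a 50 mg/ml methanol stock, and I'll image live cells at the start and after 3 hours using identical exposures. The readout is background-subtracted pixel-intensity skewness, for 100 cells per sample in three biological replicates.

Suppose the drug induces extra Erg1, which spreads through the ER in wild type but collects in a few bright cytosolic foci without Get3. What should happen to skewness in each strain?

Skewness measures the asymmetry of a cell's pixel intensities, and it is unchanged by multiplying every value by a constant or subtracting a uniform background. Extra Erg1 therefore matters through where it goes. A few very bright pixels create a long right tail, whereas signal shared among many pixels does not.

The methanol deserves a look because solvents can disturb membranes and stress cells. However, your thousandfold dilution leaves only 0.1%, about 25 mM, and such effects generally need concentrations of several percent. Budding yeast also lacks the dedicated methanol oxidation pathway of methylotrophs. It is very unlikely to redistribute Erg1, and a methanol-only culture would simply document that.

Terbinafine also causes squalene to accumulate in lipid droplets, where some Erg1 normally resides. Brighter droplets could raise skewness in either strain, but they would have to capture a disproportionate share of the new protein. Under your assumption that it spreads through the wild-type ER, they won't reverse the comparison, although skewness alone cannot tell you whether a focus is a droplet or an aggregate.

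Identical exposures could clip the brightest foci and shorten the tail you want to measure. That would take substantial saturation to erase the effect, and you can avoid it by setting the exposure on treated mutant cells. Use whole-cell masks so that the dim cytoplasm remains in the distribution.

I would expect skewness to rise clearly between 0 and 3 hours in the GET3 deletion. In wild type it should stay about the same, or fall somewhat if the added ER signal makes existing droplet puncta less prominent, even though the cells get brighter. The treated mutant should thus have the highest skewness, and the most informative comparison is the change in the mutant against the change in wild type.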